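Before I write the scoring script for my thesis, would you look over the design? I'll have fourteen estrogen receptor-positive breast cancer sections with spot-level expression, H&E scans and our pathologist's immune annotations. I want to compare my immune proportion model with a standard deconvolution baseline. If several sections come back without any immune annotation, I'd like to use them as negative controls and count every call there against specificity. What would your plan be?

Don't assume that those sections are negative. Breast cancer slides with no immune outlines can still contain infiltrates, and annotated slides can have whole infiltrates left out. Correct detections then count as false positives and lower your specificity. Blinded regrading recovers real infiltrates among them, though it won't give you a complete corrected annotation.

First, make an expression-only and an image-only immune map for each section. For the image map, weight 50 × 50 micron patches by how much they overlap each spot. Screen for unmarked areas that are high in both. If an area is high in only one, look at its H&E and keep its label for now.

Second, list the unmarked spots where your predicted immune proportion is above the upper quartile plus 1.5 times the interquartile range. These are your candidates.

Third, match their number with random other spots from the same slide, which give the background grade. Include annotated immune spots wherever they exist, to show how accepted infiltrates score.

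Fourth, export a 100 × 100 micron H&E image centered on each spot.

Fifth, and most important, have a different pathologist grade each image as low, middle or high infiltration, coded 1–3. Withhold the groups, the predictions and the original annotation.

Sixth, run a one-sided Wilcoxon rank-sum test for candidates grading above random spots.

Seventh, compare the candidates with the annotated spots. Failing to find a difference does not show that they are equivalent.

If your model trails the baseline, confirmed omissions may explain the gap, but it could also perform worse elsewhere. The first thing to try is excluding the confirmed regions and rescoring both methods. A deficit that persists needs another explanation.

Write the script with annotated regions as positives and candidates as pending, and send crops from all fourteen sections, including the unannotated ones, to the second pathologist before calculating specificity.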